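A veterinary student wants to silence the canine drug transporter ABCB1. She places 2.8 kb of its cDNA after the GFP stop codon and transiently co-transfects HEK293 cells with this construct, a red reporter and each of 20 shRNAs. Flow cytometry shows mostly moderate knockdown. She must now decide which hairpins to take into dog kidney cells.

**1. Can she discard the low scorers?**

She cannot do so yet. Inserts this long can understate knockdown, and sites farther from GFP tend to leave more fluorescence. A low score may therefore reflect position as well as potency.

**2. What experiment would compare them more fairly?**

She should build separate reporters, each carrying about 400–650 bp of native sense sequence immediately after GFP's stop codon, preferably with shared sites in the overlaps. Each hairpin is paired with its matching reporter, and each reporter gets empty-vector and non-targeting controls. After 48 hours, each colour's index is the percentage of positive cells times their geometric mean fluorescence. With both indices divided by that reporter's empty-vector values, percentage knockdown is 100 × (1 − relative green/relative red).

**3. When can she trust a winner?**

It should exceed roughly 75%, leave red nearly unchanged and suppress the native canine transcript. The fragment size rests on narrow evidence, so she should also compare shared hairpins between reporters and treat gaps smaller than that disagreement as ties.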